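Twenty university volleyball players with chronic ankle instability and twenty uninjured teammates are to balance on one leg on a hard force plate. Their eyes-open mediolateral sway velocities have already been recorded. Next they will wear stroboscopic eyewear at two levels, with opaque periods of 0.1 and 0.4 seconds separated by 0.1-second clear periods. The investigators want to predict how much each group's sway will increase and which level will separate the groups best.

First convert each level into two quantities, because a single rank cannot describe it. A lens that is clear for c seconds and opaque for b seconds repeats every c + b seconds. Its frequency is therefore f = 1 / (c + b), and its occluded fraction is q = b / (c + b).

Substitution gives q = 1 − cf. With c fixed, occlusion can rise only if frequency falls. Here, 50% at 5 Hz becomes 80% at 2 Hz.

Any sway difference thus combines the effects of seeing less and flickering more slowly. These may oppose each other, so the higher level need not be harder. It follows that level belongs in the model as a category, with a two-sided test of its interaction with group.

The algebra cannot supply the response sizes. As a working prediction, expect uninjured players' velocity to rise substantially, perhaps by half, at both levels. Injured players may rise more at 5 Hz, making that the better discriminator. This reversal is weakly supported and could reflect practice, so check it with counterbalanced order.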